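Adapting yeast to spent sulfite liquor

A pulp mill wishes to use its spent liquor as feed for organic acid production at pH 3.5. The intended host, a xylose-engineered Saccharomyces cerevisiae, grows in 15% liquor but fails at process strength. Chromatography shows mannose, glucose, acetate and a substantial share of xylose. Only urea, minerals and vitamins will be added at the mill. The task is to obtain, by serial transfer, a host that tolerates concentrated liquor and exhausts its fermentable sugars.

Passaging solely in the mill's recipe seems logical, but selection acts only on the growth phases a culture reaches. Hexoses are used first, followed by acetate and finally xylose. Mineral-fed cultures may level off at half the density of enriched ones or less, yielding tolerant strains that leave xylose behind. Lines grown densely with yeast extract can yield strains that consume it even after a return to minerals.

1. Assign most lines, for example four of six, to 10 g/L yeast extract. The remainder receive 5 g/L urea, 6 g/L KH₂PO₄, 6.6 g/L K₂SO₄ and 0.5 g/L MgSO₄·7H₂O, plus vitamins and trace elements.
2. Start in 15% liquor, with 50 mM potassium hydrogen phthalate to counter the pH rise from acetate uptake. Supply extra xylose at 20 g/L below 30% liquor and at 10 g/L from 30% to 50%.
3. Dilute to an OD600 no higher than 0.1 at each passage, especially early ones. Crowded cells endure inhibitors without having to adapt.
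4. Passage at the onset of the plateau, after verifying xylose depletion. Persistently low plateaus with xylose remaining call for a yeast extract branch.
5. Once lag and final density stabilise, increase the liquor fraction, proceeding toward roughly 90%.
6. Compare isolates from every line in concentrated liquor with the mill's supplements. Judge residual xylose and biomass first, and lag second. A fast starter may scarcely use xylose, and an enriched line may contain clones that fare poorly on minerals.

Consumption must be measured in liquor, since clones that fail there can still grow on pure xylose. Tolerance needs rechecking once the acid pathway is installed, as lag may lengthen. Any vitamin-free formulation requires its own test.

The procedure has a small evidence base, and the allocation of lines is untested. Transfer density and oxygen supply may matter alongside nutrition. Where sugar analysis shows complete xylose use in production medium, enrichment may be dispensable.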